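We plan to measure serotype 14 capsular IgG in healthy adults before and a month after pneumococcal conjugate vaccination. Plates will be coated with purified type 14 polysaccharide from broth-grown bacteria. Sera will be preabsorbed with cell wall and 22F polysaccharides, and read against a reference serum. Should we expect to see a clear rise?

Antibodies to contaminating cell wall material are the familiar nuisance, and your absorption deals with them. The broth origin might also give one pause, because culture conditions determine which targets a crude antigen contains. This probably explains why carriage sera read lower on broth lysate than on lysate from good biofilms, making both coatings necessary before trusting a negative there.

But that takes a mixture whose composition can shift. You are asking about one defined antigen and supplying it purified, which is the established way to measure capsular antibody.

Expect a severalfold rise in most people, often smaller in those who start high. Use your standard coating, put paired sera on the same plate, and report geometric mean concentrations and fold rises.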